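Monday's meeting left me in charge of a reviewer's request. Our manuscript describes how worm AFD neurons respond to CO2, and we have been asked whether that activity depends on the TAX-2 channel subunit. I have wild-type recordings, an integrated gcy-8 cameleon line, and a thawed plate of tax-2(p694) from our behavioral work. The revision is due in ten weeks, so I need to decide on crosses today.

I need two crosses. The thawed strain has a promoter deletion, and its behavior doesn't prove that AFD lacks TAX-2. It would actually mislead me, because p694 boosts the late rise that the null, ot25, lacks. Nobody has settled why. I'll move our cameleon into both and sequence the alleles.

Losing tax-2 turns down gcy-8, so picking the brightest progeny could cost me my null homozygotes. I'll genotype the faint ones, measure resting brightness and expose them longer. Each mutant gets fresh wild-type controls at its own settings.

I'll record 10–20 worms per genotype over several days, using three-minute pulses of 3% CO2 in 21% O2, plus mock switches.

Neither allele silences AFD, so I need three values of (Rf − R0)/R0, where R is YFP/CFP. The dip compares 10–30 seconds after onset with 30–10 seconds before. The rise compares the pulse's final 30 seconds with the 30 preceding onset. The spike compares 8–16 seconds after removal with 16–8 before. I'll call a phase missing only if a normal one would have cleared the noise.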